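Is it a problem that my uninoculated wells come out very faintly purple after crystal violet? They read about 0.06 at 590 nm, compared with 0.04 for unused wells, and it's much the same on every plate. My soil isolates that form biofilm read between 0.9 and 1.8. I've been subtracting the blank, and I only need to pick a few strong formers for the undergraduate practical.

No, that's normal. A little crystal violet sticks to the plastic and to residue from the medium, so wells that have been stained read slightly above unused ones. Your difference is only 0.02, it's consistent between plates, and even your weakest biofilm former reads 15 times the blank. Subtracting the stained, uninoculated wells on each plate is exactly the right correction.

Go ahead and pick three or four isolates from the upper end, favouring those with tight replicates and a film that stays put during rinsing, since students tend to wash vigorously. An isolate that reliably gives 1.3 will serve you better than one that sometimes gives 1.8. Add a poor former, if you have one, so the class can see the contrast, and keep a medium-only blank in their layout.

Run your choices once with the plates, medium and incubation time the class will use, particularly if the plates have to sit for a week between sessions, as some biofilms disperse with age. Then freeze glycerol stocks so that next year's practical starts from the same strains.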